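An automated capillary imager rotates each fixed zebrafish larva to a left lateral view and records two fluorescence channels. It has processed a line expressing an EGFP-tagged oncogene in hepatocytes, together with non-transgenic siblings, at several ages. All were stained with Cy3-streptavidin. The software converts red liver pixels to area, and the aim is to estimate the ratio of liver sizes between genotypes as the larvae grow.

Red area equals fA, where A is true area and f is the fraction stained through endogenous biotin. The measured ratio is therefore the true ratio multiplied by f(transgenic)/f(sibling). Disturbed hepatocytes can lose staining, sending only the numerator toward zero despite identical processing.

EGFP does not depend on biotin. Where transgenics still show both labels, calculate exp(mean ln(green area / red area)). If this is convincingly near one across liver sizes, divide transgenic green area by sibling red area at every age. Otherwise, use sections. Continued agreement is an assumption, so confirm some late outlines anatomically.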